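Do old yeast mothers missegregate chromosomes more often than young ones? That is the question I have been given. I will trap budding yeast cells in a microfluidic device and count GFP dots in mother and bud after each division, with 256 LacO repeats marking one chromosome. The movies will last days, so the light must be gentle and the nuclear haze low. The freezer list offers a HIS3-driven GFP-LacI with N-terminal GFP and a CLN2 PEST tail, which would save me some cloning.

My assay treats a missing dot as a missing chromosome, so I need to choose the label by its signal as well as its haze. The freezer construct fails on signal. Its degron brings the background down about tenfold, but the dots become barely visible. Stable GFP-LacI made from the weak REV1 promoter reaches a similarly low background with dots roughly 15-fold brighter.

With the faint version, I could overlook a bud's dot and record a segregation error that never occurred. Raising the illumination would risk harming the very cells whose ageing I want to follow. The saved cloning is not worth either cost.

If I were obliged to retain the PEST sequence, I would shift GFP to LacI's C-terminus, which gives about five times the spot brightness at low expression and less than half the background. That may or may not catch up with stable protein, and nothing here calls for a degron anyway. I will clone GFP-LacI without the PEST tail behind REV1, integrate it, and load that strain into the device.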